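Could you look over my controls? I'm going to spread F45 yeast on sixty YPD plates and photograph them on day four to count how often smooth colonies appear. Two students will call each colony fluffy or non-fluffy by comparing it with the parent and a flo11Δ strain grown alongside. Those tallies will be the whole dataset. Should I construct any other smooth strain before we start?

Your two references are enough. A second smooth strain, cis3Δ, matters when you want to attribute expression changes to smoothness, because flo11Δ alters F45 expression far more than becoming smooth requires. Your dataset consists of visual calls, so those transcript differences never enter the result. You just need a colony that is plainly non-fluffy, and flo11Δ supplies one.

Grow both references on the same batch of medium for the same four days, photograph everything under the same lighting, and have the students score against the parent and flo11Δ as planned.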